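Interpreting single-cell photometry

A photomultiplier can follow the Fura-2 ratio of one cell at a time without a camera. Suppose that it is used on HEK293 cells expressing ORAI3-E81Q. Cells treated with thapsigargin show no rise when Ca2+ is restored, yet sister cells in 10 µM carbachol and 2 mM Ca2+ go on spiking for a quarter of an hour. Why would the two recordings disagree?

ORAI pore mutants essentially abolish the add-back signal in HEK293 cells while inhibiting carbachol oscillations only in part. Collecting the light with a photomultiplier does not alter this. The oscillations still need ORAI, since they run down when all three isoforms are deleted.

The probable reason is that a trickle of store-operated influx, too slight to register with Fura-2, is enough to support spiking. It is also possible that carbachol opens a store-independent ORAI route which thapsigargin does not engage.

The practical response is the same in both cases: measure block during oscillations, against cells with no entry. Collect 15-minute carbachol records from control cells and verified expressers, each in the presence and absence of 5 µM Gd3+. Proceed once most untreated controls oscillate, all groups show an opening spike, and treated controls run down.

A loss of late spikes when mutant cells receive Gd3+ shows that entry remained, by whichever route, and should be reported as partial block. Reserve the word "complete" for mutant cells that run down like treated controls and are unaffected by adding Gd3+.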